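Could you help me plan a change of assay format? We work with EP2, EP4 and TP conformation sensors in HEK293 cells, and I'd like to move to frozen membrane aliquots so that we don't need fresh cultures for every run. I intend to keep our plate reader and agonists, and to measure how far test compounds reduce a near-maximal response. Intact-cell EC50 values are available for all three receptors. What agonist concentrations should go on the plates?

Most people would start with ten times the intact-cell EC50. At these receptors, though, disrupting the cells lowers potency, so that dose can land well below maximum. Matching buffer ions, avoiding detergent or adding ATP and GTP doesn't prevent the loss. The picture is mixed across labs, so begin with a pilot.

For each receptor, read cells and membranes on one instrument in the same buffer and albumin. Add that dose, then a saturating one, and divide the first response by the second. Cells should reach at least about 90%, and further agonist should add nothing to either sample. If the membranes barely respond, examine their raw baselines before using more ligand. If they respond but come up short, provisionally allow for an EC50 10 to 30 times higher.

Is raising the dose by that much sure to work? No. The estimate isn't established for every receptor, and no dose rescues an unresponsive sensor. So keep your concentrations wherever both samples reach about 90%. Wherever responsive membranes fall short, fit a curve spanning 0.3 to 1,000 times the intact-cell EC50 and dose from that.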